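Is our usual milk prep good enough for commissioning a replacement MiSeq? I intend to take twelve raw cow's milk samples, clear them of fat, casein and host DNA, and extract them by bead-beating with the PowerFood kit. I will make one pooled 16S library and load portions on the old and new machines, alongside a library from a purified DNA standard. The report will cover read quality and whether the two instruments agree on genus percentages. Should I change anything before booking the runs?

Both machines will be reading the same finished library. Whatever happened during extraction is already fixed in that tube, so it cannot create a disagreement between them.

Extraction would deserve more attention if you were describing the milk itself. In raw milk depleted like yours, vigorous beating alone returns less Staphylococcus and Streptococcus, as shares of the reads, and lower Shannon diversity than a procedure combining enzyme digestion, heating and shorter beating. Findings vary among laboratories, so for a milk survey you would start with that combined procedure and check your samples with and without the enzymes.

For your job, the extraction only has to supply enough amplicon, and PowerFood's beads and column do that without help. Make enough pool for both runs, mix it well and divide it. Use matching run settings and the same analysis pipeline, and compare genus percentages at equal read depth. Keep your usual prep and book the runs.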